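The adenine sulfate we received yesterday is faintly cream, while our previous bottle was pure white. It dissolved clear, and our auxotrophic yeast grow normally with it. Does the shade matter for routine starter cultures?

No, the shade doesn't matter for starter cultures. Adenine sulfate normally ranges from white to faintly cream between lots, and a clear solution and normal growth of your auxotrophs are the checks that count. Use it at your usual concentration.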